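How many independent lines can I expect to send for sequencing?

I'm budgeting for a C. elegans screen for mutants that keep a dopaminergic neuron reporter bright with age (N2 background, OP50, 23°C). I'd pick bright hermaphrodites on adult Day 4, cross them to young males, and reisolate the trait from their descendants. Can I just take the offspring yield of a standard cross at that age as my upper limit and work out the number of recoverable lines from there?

That estimate could set your ceiling too low. Those mothers are low on sperm, but they produce more progeny if Day 4 mating follows a short spell on FUdR, the drug normally used to stop hatching.

Try 25 µM for the 24 hours starting 48 hours after egg prep, wash onto drug-free lawns, and add Day 1 males on Day 4. Count viable offspring per mother against identically handled, untreated worms of your reporter strain. If you need extra offspring and the pulse clearly wins, use it and budget from that yield.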